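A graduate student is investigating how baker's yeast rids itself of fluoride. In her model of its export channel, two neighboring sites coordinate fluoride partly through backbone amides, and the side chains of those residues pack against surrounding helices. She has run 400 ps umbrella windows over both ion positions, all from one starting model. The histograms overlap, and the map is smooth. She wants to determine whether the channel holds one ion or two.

**Question 1. What should she examine before interpreting the map, and why?**

She should plot side-chain torsions in every window for all residues bordering the sites, watching for scarce transitions or occupancy-dependent angles. A side chain needs no contact with fluoride to matter, because its rotation can alter the backbone that does make contact. If rotation is slow, each window reflects its history, and a stable ion arrangement may disappear. Neither smoothness nor positional overlap tests for this. A torsion that flips many times per window needs no special treatment.

**Question 2. Suppose one χ1 angle jumps in only a few windows. Which two calculations should follow?**

Above all, she needs a complete ion map for each rotamer. Throughout each map she holds χ1 with the same restraint, just firm enough to block jumps. Each ion gets its own axial bias, for which 20 kcal/mol/Å² at 0.5 Å intervals is workable. Each set undergoes its own weighted histogram analysis.

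She also needs free energy along χ1 with no fluoride, with one ion in either site, and with two. She can try 20 kcal/mol/rad² at 10° intervals, tightening the springs if barrier tops remain unvisited. Scans begun in different rotamers must match before she considers them converged. These settings come from limited experience, so she should check her own histograms.

**Question 3. How does she reach a conclusion about occupancy?**

She first verifies that any occupancy stabilized by a rotamer also favors that rotamer. She then presents the maps as conditional results with unrelated zeros. To obtain an equilibrium surface, she removes the restraint's bias within each basin to get Wₛ and evaluates

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT},

where kT is the thermal energy and pₛ is the population of rotamer s with the ions at reference positions z₀. This standard relation is untested for her system, and she can check it by biasing χ1 as a third coordinate. She then looks for a two-ion basin and compares it with the one-ion basins.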